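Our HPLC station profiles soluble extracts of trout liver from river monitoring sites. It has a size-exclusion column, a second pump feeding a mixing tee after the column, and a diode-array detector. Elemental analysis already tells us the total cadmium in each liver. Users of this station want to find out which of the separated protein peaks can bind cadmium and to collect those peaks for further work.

Detect binders by their removal of cadmium from the dye TPPS, which moves its band from 432 to 414 nm. Always include SDS in the reagent. Otherwise, eluting proteins can bind the released dye and red-shift it, leaving a flat trace where a real binder passes.

1. Make up 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Once the 432 nm band shows that the dye is loaded, bring SDS to 0.1%.
2. Measure the interference in a cuvette. Scan cadmium-free TPPS from 400 to 450 nm alone, with extract, with SDS and with both. Starting at 0.1%, find the lowest SDS level that holds the peak at 414 nm at your heaviest protein load. Lower levels may leave some signal hidden.
3. Check dye recovery and complex stability at your actual flow ratio, because merging dilutes the SDS and can alter the pH. Equal flows turn 0.1% into 0.05%, so adjust the reagent if the shift returns.
4. Run the column without detergent and introduce the reagent at the tee, so that proteins separate before meeting SDS.
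5. Record 225 nm for protein and 414 nm for released dye. Compare with a buffer injection, and look for a matching dip at 432 nm to support each hit.
6. Test 0.1 mg/mL lysozyme in the reagent to see how a nonbinder behaves. Then add EDTA to reagent containing extract and confirm that the 414 nm peak appears. EDTA by itself says nothing about masking by protein.
7. Repeat any negative obtained without SDS. Injecting more extract is likely to worsen the masking.
8. Collect fractions in a separate run with the reagent off, to keep them free of dye, detergent and added cadmium.
9. Confirm hits and important negatives by isothermal titration calorimetry. The assay is qualitative, experience with it is narrow, and folding in SDS has not been established. Weak, slow or detergent-sensitive binders may escape detection, and surplus cadmium can fill scarce sites without freeing any dye.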